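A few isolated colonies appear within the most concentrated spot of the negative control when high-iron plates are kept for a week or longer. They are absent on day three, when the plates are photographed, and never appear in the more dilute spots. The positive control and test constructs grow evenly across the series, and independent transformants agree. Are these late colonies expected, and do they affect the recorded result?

Yes, they are expected, and they don't change your day three result. A few isolated colonies in the densest spot are most likely spontaneous suppressors or cells that escaped the iron stress. That spot contains the most cells, so it has the best chance of including a rare tolerant one, and crowding offers some protection. Selection also tends to weaken over a week as ferrous iron oxidises and precipitates.

Real complementation looks like what you see with the positive control and test constructs: even growth that follows the dilution series and agrees between independent transformants.

Keep day three as the fixed scoring time, compare strains on the same plate, and state the incubation time in the legend. Start future negative control cultures from the frozen stock or an ordinary selective plate, never from an iron plate, so that you don't carry a suppressor forward. You would only need to restreak or retransform if the control began growing evenly, or in the dilute spots, by day three.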